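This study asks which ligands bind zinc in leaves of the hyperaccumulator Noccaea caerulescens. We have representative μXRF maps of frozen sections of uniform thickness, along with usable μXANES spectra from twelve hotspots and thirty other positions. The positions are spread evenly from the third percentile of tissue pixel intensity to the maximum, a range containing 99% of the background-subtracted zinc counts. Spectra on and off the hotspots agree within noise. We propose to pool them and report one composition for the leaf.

A microbeam yields usable spectra only where metal is sufficiently concentrated. Agreement on and off hotspots therefore misleads when all the measurable points are enriched and much of the metal lies in unsampled, dilute tissue. Here, the positions reach the faint pixels and cover the concentrations holding nearly all the zinc, so no substantial dilute pool has been missed. We will pool the spectra as proposed, fit them against standards on a common energy calibration, and report the composition with its uncertainty for the leaf. This conclusion needs no additional bulk measurement.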